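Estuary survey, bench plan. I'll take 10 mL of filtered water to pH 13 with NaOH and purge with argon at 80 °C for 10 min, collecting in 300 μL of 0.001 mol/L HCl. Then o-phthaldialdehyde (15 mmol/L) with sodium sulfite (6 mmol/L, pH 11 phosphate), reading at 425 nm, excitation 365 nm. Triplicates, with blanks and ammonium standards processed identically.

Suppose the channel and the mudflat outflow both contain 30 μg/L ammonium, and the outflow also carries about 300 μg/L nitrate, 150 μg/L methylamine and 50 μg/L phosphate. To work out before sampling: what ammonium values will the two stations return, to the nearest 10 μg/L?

Methylamine is volatile at pH 13 and will follow ammonia into the trap, while nitrate and phosphate stay behind. The outflow holds about 4.8 μmol/L methylamine against 1.7 μmol/L ammonium. Together they supply 0.065 μmol of base to 0.3 μmol of acid, so the trap stays acidic, and o-phthaldialdehyde remains in large excess.

Adding even 5 μg/L to the reading would require methylamine to give roughly 6% of ammonium's molar response. With sulfite in place of a thiol, and reading at 365/425 nm, the reaction strongly favours ammonium, so primary amines should fall well below that.

Both the channel and the outflow should return 30 μg/L.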